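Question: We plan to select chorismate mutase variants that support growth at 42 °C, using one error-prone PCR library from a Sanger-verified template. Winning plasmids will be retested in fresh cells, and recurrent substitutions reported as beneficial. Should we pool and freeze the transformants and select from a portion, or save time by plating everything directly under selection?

Best answer: Host suppressors are the usual worry, but your retest in fresh cells covers them. I would look at your treating relatives as separate witnesses, because observations with one origin can all inherit its error. Two stains for DNA breaks can fade together while the breaks persist, possibly because the signalling pathway behind both is impaired.

Your common origin is the library. A template variant invisible to Sanger sequencing can dominate it before selection, probably through a bottleneck. It then turns up in otherwise different winners, and you would report it as beneficial even if it were neutral.

Freeze the pool, because the template's sequence doesn't establish starting frequencies. Plate some selecting only for the plasmid, and sequence four random colonies with your winners. Mutations in both groups are probably background. Test these and the remaining candidates individually in a clonally purified parent before reporting a benefit.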